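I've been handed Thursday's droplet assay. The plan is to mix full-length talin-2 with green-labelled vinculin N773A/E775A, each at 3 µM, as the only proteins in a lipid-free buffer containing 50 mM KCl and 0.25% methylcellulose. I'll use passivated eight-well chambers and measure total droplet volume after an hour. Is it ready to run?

I'm undoing one restraint and then scoring only the end product. If anything else maintains the original state, the readout won't move, and the thing I undid will seem irrelevant.

Fly memory neurons offer a warning. An introduced sodium channel can nearly abolish their spikes while axonal calcium signals look normal, probably because slow voltage changes still let calcium in. Watching calcium alone, I'd miss the loss.

What persists in my case is vinculin's closed shape. Its head holds its tail at two contacts, and N773A/E775A weakens just one. I'd get essentially empty wells and might decide that opening vinculin can't condense talin.

So it isn't ready. With nothing else to activate talin-2, both contacts must go. I need full-length vinculin carrying N773A/E775A plus K944Q/R945Q/K1061Q, and I can't save time with the talin-binding D1 fragment, which also gives no droplets. I'll postpone, make the fivefold mutant, and titrate equimolar mixtures from 1 to 6 µM beside wild type, looking for spheres that fuse.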